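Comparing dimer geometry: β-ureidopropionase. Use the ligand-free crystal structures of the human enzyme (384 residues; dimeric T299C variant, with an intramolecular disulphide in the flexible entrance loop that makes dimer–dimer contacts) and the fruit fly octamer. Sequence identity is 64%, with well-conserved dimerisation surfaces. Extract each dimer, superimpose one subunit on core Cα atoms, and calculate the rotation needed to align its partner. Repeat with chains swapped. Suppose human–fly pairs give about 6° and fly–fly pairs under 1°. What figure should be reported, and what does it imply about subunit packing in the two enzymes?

Report a difference of about 6° in relative subunit orientation, alongside the fly–fly baseline of under 1°. The two enzymes form essentially the same dimer, with the partner subunit modestly rotated in the human structure.

Superimposing one subunit fixes a common frame, so the further rotation needed to align its partner measures the difference in packing. At 64% identity, the cores should overlay well enough to define that frame reliably, and swapping chains checks that the figure does not depend on the reference subunit. The fly–fly pairs show how much equivalent dimers vary, and the human–fly value is more than six times that. For scale, 6° moves an atom 20 Å from the rotation axis by roughly 2 Å, and atoms near the axis much less, which a conserved interface can accommodate.

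Could T299C have produced the tilt? To do so, it would need to alter the contact between the two subunits or distort their cores. It lies instead in a flexible loop used for contacts between dimers, and its disulphide forms within one chain, so it does not tether the partners together. That position explains why the variant stops assembling at the dimer, but offers little leverage on packing within it. Fitting on core atoms also keeps the loop out of the calculation. The mutation is therefore an unlikely cause, and the 6° stands as a small difference within a conserved dimer architecture.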